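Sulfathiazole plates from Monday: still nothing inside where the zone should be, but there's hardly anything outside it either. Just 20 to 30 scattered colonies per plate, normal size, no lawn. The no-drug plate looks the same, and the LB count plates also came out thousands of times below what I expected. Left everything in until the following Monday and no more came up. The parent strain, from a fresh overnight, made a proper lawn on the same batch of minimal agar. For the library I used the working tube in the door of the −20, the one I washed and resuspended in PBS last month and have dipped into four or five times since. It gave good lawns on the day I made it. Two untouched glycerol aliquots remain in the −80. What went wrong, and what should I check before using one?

Your working tube has almost certainly died off. PBS gives no protection against freezing, and a month in the −20 door with repeated thaws can easily cost that much viability. The low LB counts and sparse no-drug plate point to too few live cells, while the parent's lawn clears the agar. The empty zones therefore tell you nothing about resistance yet.

Discard that tube rather than regrowing it, because the survivors won't represent the library. The −80 stocks should be fine, but check one as follows:

- Scrape a little from the frozen surface, keeping the tube on dry ice, and plate tenfold dilutions of a measured volume of the melt on LB with any library antibiotic.
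- Compare the titre with the original, and aim for at least 100 live cells per library member in whatever you carry forward.
- Wash some of the scraping and confirm that it makes a lawn on drug-free minimal agar.

If it passes, thaw that aliquot once and split it into single-use portions in 15% glycerol at −80. Wash cells only on the day of plating, since carried-over rich medium antagonises sulfathiazole, and run the parent and a no-drug plate alongside. Give them all the full week again, since sulfonamide-resistant colonies inside the zone can appear days after the lawn.

If the titre is low, test a scraping of the second aliquot. If both fall short, rebuild from library DNA or request fresh stock.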